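Sugar stirred into soil can lower the carbon dioxide released from old organic matter, even as nitrogen release climbs. Possibly the microbes respire the sugar while still digesting the old material. Gas alone could then falsely suggest slower decay.

A treatment can thus uncouple a process from its outward sign.

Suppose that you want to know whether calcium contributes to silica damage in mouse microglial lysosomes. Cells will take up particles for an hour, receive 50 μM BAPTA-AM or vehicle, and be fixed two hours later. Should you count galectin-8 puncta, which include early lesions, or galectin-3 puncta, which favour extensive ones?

**Corresponding parts**

- Chelation, like sugar, changes cell behaviour broadly.
- Rupture, like decay, is the hidden process.
- Recruitment, like respiration, could fall independently, here imitating protection.

**Choice**

In infected human macrophages, galectin-8 recruitment seems to depend on local calcium escape. BAPTA-AM suppresses it despite continuing damage, while galectin-3 still accumulates. For silica in microglia, this is only a suspicion.

Compare damage by galectin-3, subtracting particle-free controls in each arm. Co-stain galectin-8 and score it independently as a response. Its loss from galectin-3-positive lysosomes would point to failed recruitment. If both markers fall, or small lesions matter, measure release of preloaded dextran.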